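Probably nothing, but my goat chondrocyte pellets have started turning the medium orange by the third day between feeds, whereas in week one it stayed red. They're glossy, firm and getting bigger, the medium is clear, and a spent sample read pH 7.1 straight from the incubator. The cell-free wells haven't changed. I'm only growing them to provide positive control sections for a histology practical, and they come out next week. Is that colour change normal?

Yes, that's normal. Chondrocytes get most of their energy from glycolysis, so active pellets release lactic acid, and phenol red shifts from red towards orange as the pH falls. A reading of 7.1 after three days is fine for them. Glossy, firm, growing pellets suggest that they are laying down plenty of matrix, while the clear medium and unchanged cell-free wells give you no reason to suspect contamination or the incubator.

Keep feeding as you are and harvest next week as planned. If the medium starts going properly yellow before a feed, add about half as much volume again or change it every two days. Only cloudiness or a sudden overnight turn to yellow would make me check for infection.

For the practical, rinse the pellets in PBS, fix them overnight in 10% neutral buffered formalin and move them to 70% ethanol before paraffin processing. They are easy to lose, so tint them with a little eosin and wrap them in biopsy paper. Sections of about 5 µm from near the middle should stain well with safranin O, toluidine blue or Alcian blue. Embedding several in one block gives each student a better chance of a good section.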